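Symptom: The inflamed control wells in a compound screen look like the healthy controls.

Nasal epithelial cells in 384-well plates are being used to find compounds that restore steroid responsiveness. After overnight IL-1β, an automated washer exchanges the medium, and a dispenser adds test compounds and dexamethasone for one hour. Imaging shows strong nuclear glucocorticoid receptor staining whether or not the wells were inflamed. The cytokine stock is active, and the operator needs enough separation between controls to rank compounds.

Likely cause: The washer removes IL-1β before the steroid arrives. Suppression of nuclear receptor appears to depend on both earlier and ongoing exposure, so an hour without cytokine can erase the separation. Adding more replicate wells will not restore it, and giving IL-1β only with the steroid is also unlikely to work.

Remedy: Include IL-1β at its overnight concentration in the challenge medium of every inflamed well. Start with 5 ng/mL for sixteen hours, followed by 5 ng/mL with 10 nM dexamethasone for one hour.

Verification: Run steroid-treated wells with cytokine before the challenge, during it, in both periods and in neither. Use one wash program, and include vehicle and cytokine-only wells. Calculate 100 × nuclear intensity / steroid-only nuclear intensity. As a rough guide, expect 70% with both exposures and near 100% with either alone. Confirm that 1 µg/mL IL-1 receptor antagonist reverses the decrease.

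Limits: These expectations come from a single lung line, and nasal cells may differ. Establish the separation on independent plates, using the final dispensing schedule, before screening the library.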